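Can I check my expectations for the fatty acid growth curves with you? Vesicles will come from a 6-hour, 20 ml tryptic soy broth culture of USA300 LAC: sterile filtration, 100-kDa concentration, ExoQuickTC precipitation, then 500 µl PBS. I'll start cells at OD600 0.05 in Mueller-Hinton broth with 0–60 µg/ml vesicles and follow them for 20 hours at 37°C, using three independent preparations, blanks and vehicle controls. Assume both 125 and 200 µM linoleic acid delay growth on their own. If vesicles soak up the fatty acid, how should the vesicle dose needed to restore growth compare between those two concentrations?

Linoleic acid partitions into membranes, so vesicles offer it somewhere to go other than the bacteria. Growth should recover once they pull the free concentration below whatever the cells tolerate, and a given amount of vesicle can only take up so much at that concentration.

I did wonder whether leftover tryptic soy broth could do the soaking up instead. It is mostly small peptides, sugar and salts, though, with little lipid and no albumin. Those components pass through a 100-kDa membrane, and most of the remaining liquid is discarded after precipitation. The traces left are then diluted into Mueller-Hinton, which is already rich in protein digest and in which linoleic acid still delays growth. They would have to bind tens of micrograms of fatty acid per millilitre, which isn't plausible, so I wouldn't worry about broth carryover.

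So you should need more vesicles at 200 µM than at 125 µM. Those concentrations are about 56 and 35 µg/ml, a ratio of 1.6, but the vesicles only have to remove the excess above the tolerated level. If we call that level T, the dose ratio is roughly (200 − T)/(125 − T). Purely as an illustration, a T of 50 µM gives twofold and a T of 100 µM gives fourfold. I'd therefore expect about 1.6-fold or more, without predicting an exact figure.

On the curves, the lag should shorten progressively as the vesicle dose rises, and a dose that fully rescues growth at 125 µM may only partly rescue it at 200 µM. If even 60 µg/ml falls short at 200 µM, that still fits sequestration. For each preparation, plot the time to reach a fixed blank-corrected OD against vesicle dose, and compare the doses that bring it back to the vehicle control. The 200 µM curve should sit to the right.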